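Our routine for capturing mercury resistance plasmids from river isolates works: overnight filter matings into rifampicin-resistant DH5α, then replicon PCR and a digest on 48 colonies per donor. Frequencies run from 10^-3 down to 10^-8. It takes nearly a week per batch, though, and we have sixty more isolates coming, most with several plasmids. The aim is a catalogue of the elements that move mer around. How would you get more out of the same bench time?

I'd move the effort from colony screening to long-read sequencing. Forty-eight colonies from an overnight mating are largely siblings, replicon PCR misses many environmental plasmids, and neither it nor a digest identifies the transposon carrying mer.

Screen the sixty for merA, remove obvious clones by rep-PCR, and sequence barcoded genomic DNA by Nanopore at about 50-fold coverage, keeping resistant PCR negatives too. That takes roughly three or four MinION flow cells, or around $100 per isolate outsourced. Rapid barcoding retains small plasmids better than ligation.

Meanwhile, run spot matings in a 96-well layout and spot dilutions onto your usual selection, with each parent alone as a control. Save filters for the negatives, since small spots will miss transfer near 10^-8.

Freeze eight transconjugants per donor. At about 10^-7 or below, split them between DH5α and rifampicin-resistant HB101, since the recipient can bias which products you recover. That doesn't hold everywhere, so check it by replicon PCR on a few donors first.

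Sequence one from each efficient donor and two or three, from independent matings and covering each recipient used, from the inefficient ones. Rare transfer is where you're likeliest to catch mer hopping onto a conjugative plasmid or travelling in a cointegrate, so compare each with its donor for new junctions and target duplications. Re-mate rearranged plasmids from one common host to see which now spread efficiently. Catalogue the transposon and its vehicle separately.

For donors that yield nothing, try a rifampicin-resistant Pseudomonas putida recipient, because some river plasmids won't replicate in E. coli.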